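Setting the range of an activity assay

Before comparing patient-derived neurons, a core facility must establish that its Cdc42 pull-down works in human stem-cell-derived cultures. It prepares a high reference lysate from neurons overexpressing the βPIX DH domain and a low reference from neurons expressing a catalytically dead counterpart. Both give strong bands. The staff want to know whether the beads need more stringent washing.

The low reference may really contain abundant Cdc42-GTP. Non-muscle myosin II keeps Dbl-family exchange factors quiet through their DH domains, and a dead domain can act as a decoy, apparently freeing the native enzymes. Harsher washing would then remove real signal.

Set the assay range with lysate aliquots loaded with GDP or GTPγS. Then judge both fragments against tag-only neurons fed and harvested identically:

Activation = (captured/total Cdc42 with fragment) ÷ (captured/total Cdc42 with tag).

Comparable elevations at comparable expression point to a noncatalytic effect and disqualify the mutant as a low standard. Support for this behavior is narrow and not uniform across laboratories, so verify it in these neurons.

To examine the cause, isolate native βPIX through a non-DH epitope and check whether each unit carries less myosin IIB. Apply blebbistatin at 50 µM for 30–60 minutes as an independent trigger, reading Rac1 alongside Cdc42. Since Cdc42 can itself drive dissociation, a causal claim also calls for displacement despite dominant negative PAK1 and weaker activation after exchange factor depletion.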